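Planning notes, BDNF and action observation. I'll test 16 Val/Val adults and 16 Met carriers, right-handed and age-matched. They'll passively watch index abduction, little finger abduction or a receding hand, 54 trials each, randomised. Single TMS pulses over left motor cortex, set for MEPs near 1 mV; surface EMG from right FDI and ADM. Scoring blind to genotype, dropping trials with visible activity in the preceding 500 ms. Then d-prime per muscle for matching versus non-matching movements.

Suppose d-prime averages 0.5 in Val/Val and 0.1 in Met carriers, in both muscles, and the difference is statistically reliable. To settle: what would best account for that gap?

The best account is weaker muscle-specific motor resonance in Met carriers: seeing a movement recruits the matching muscle's representation less selectively. A plausible cause is that the Met allele reduces activity-dependent BDNF release, weakening the plasticity through which seen and performed movements become associated.

Could the groups simply differ in overall excitability? That would explain the gap poorly. Stimulation is set to give similar MEPs in everyone, and d-prime is unchanged by uniform scaling of amplitudes. General arousal would affect matching and non-matching trials alike, given their random order. The preferred movement is also opposite for FDI and ADM, so finding the gap in both argues against one stimulus just being more engaging. Blind scoring and rejection of trials with prior activity make scoring bias and overt imitation unlikely.

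I'll report reduced motor selectivity during action observation in Met carriers, with the 0.4 difference and its confidence interval. Weaker visuomotor learning is the proposed mechanism, since this session measures the existing mapping and doesn't follow its formation.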